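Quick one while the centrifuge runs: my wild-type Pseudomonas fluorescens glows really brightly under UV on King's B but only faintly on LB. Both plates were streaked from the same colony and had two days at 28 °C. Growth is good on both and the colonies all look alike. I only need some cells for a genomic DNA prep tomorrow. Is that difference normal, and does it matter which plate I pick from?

Yes, that's normal, and either plate is fine. The glow is pyoverdine, a siderophore the cells make when iron is scarce. King's B is low in available iron and designed to bring it out, while LB has enough to largely repress it. The genome is the same on both.

I'd pick a well-isolated colony from the LB plate into 5 mL of LB today and shake it overnight at 28 °C. About 1 mL is plenty for a typical column prep, and overloading gives a viscous lysate that clogs the column.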